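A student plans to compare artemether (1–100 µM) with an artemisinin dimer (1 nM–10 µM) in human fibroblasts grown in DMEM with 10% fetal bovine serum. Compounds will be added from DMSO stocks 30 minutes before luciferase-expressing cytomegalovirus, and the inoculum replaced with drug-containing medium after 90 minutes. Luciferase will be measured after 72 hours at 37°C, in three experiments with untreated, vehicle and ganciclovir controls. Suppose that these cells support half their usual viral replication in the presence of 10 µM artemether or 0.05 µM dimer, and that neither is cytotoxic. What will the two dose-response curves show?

Consider what an artemether molecule meets in the well. It leaves DMSO for warm medium, partly binds serum proteins and, being small and lipophilic, enters cells within minutes. It is therefore in place when the virus arrives half an hour later. The exchange at 90 minutes supplies fresh drug, so there is no real gap in exposure, and the dimer has the same history.

Then comes a wait of nearly three days at 37°C, during which artemether could decay faster than the dimer and look weaker than it is. Some loss is plausible, since iron and haem can cleave the endoperoxide. However, artemether is a methyl ether, lacking both the readily hydrolysed ester of artesunate and the ring-opening hemiacetal of dihydroartemisinin, and fibroblasts have little of the liver's capacity to demethylate it. As a rough illustration, a one-day half-life would still leave average exposure at about 40% of the starting dose, a shift of two- to threefold. Creating a 200-fold gap would require a half-life of around 15 minutes, which is implausible in this medium. The dimer also carries endoperoxides, so some losses would be shared.

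The cell, meanwhile, stays healthy and takes the virus through approximately one replication cycle. Luciferase accumulates as infection proceeds, so at 72 hours a cell supporting half the usual replication should give about half the light.

You should see two descending sigmoidal curves on a log concentration axis, crossing 50% of the vehicle signal near 10 µM for artemether and 0.05 µM for the dimer. The dimer curve will lie about 200-fold, or 2.3 log units, to the left. With ordinary slopes, artemether will fall from roughly 90% at 1 µM to 10% at 100 µM, so its plateaus may be incompletely defined, while the dimer will run from nearly full signal at 1 nM to its lower plateau in the low micromolar range.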